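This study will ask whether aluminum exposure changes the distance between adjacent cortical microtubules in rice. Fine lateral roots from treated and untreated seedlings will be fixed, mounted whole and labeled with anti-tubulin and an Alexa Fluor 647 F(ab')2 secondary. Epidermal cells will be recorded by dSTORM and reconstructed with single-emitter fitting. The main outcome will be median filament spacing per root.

Spacing will be analyzed only after a pilot has set the secondary concentration. Conventional staining at 1-10 µg/mL can make root data impossible to reconstruct, because deep illumination excites defocused dye and densely labeled bundles emit overlapping signals.

With the primary fixed at 1 µg/mL, we will evaluate secondary at 0.02, 0.04, 0.1 and 0.4 µg/mL. For each, we will compute σ² = (s² + a²/12)/N + 8πs⁴b²/(a²N²). Here σ denotes localization precision, s the standard deviation of the point spread function, a the pixel size, N the photons per event and b the background noise in photons per pixel. The background term will always be retained.

We will select the lowest σ compatible with continuous filaments, provisionally expected at 0.04-0.1 µg/mL. Hazy movies with overlapping events will prompt further dilution. Fragmented filaments with isolated events will prompt a step upward and a review of fixation. Confocal brightness will play no part in selection.

Support for this range is limited and inconsistent between laboratories, so we will verify precision and continuity in rice before applying one concentration to both groups.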